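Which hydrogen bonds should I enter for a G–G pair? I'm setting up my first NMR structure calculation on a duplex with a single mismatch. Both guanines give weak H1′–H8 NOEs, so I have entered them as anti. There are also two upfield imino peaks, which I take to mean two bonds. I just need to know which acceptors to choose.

Such spectra often arise when a Hoogsteen pair flips between syn–anti and anti–syn. Flipping broadens away the strong syn NOE, and an exposed imino can show up beside the bonded one. Your restraints are therefore premature.

Try anti imino to syn O6 and anti amino to syn N7, leaving the other imino unbonded. Then verify it: lock one orientation by making either guanine N1-methylguanosine, and measure its C8 shift. Syn lies approximately 4 ppm downfield of helical anti. The exposed imino should disappear with the rest almost unchanged; otherwise, distrust the analogue.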